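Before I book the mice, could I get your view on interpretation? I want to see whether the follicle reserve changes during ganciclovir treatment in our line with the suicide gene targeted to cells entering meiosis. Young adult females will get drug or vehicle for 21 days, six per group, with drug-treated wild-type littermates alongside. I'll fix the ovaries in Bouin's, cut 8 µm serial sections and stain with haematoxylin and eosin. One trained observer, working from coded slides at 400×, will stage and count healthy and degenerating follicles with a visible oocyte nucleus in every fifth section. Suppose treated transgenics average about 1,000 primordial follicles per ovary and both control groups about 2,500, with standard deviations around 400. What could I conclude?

Let's put the effect beside the possible errors. The gap is 1,500 follicles, or 60%. With standard deviations of 400 and six mice per group, its standard error is about 230, so the gap is over six standard errors.

Could judging tiny follicles by eye produce it? Assuming a fivefold sampling correction, we are scoring about 500 follicles per control ovary and 200 per treated ovary. Observers might differ by roughly 10 to 20%, but one trained observer reading coded slides should apply much the same bias to every group. We would need to miss three in five follicles selectively in treated transgenics, which is implausible with Bouin's fixation at 400×.

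What about section geometry? Sampling every 40 µm prevents us from counting the same small nucleus twice, although larger nuclei are more likely to be caught. That probability scales with section thickness plus nuclear diameter. Even shrinking a roughly 10 µm nucleus to 5 µm would lower counts by only about 28%, and would be conspicuous.

We can therefore conclude that ganciclovir leaves transgenic females with about 60% fewer primordial follicles after 21 days. The two control groups show that neither the drug alone nor the transgene alone accounts for it. The counts do not establish the mechanism, such as direct oocyte loss, increased activation or blocked renewal, though your degenerating and growing follicle counts will help. For asking whether the reserve changes, the design is sound and you can book the mice.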